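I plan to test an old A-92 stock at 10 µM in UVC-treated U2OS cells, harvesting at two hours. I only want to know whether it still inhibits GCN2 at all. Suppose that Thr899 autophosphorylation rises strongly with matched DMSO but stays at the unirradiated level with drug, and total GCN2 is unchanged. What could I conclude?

Best answer: A signal that needs little activity can survive a large loss of it. Weak bacterial transporters, for instance, can rescue growth in an engineered selection strain yet fail under native pathway expression, possibly because survival in the selection asks so little. Likewise, Thr899 phosphorylation can persist at A-92 doses that already block phosphorylation of the substrate eIF2α. Reports are mixed, so people choosing a dose should check for the lowest that blocks induced phospho-eIF2α without raising it in resting cells.

That error, however, arises when a band persists, and yours would have dropped to baseline. An insensitive readout can hide inhibition but cannot invent it. Run the test as planned, and on that result conclude that the stock is active.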